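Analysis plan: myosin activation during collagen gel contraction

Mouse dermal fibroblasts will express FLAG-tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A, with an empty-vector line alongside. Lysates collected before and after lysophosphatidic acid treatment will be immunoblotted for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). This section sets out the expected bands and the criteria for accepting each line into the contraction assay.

For tagged MLC in stimulated cells, we expect #3674 bands in wild type and S19A, and none in T18A or T18A/S19A. The pS19 antibody should detect wild type and T18A only.

An S19A band will not disqualify that line. Kinases such as Rho-kinase can still phosphorylate its T18, and #3674 recognizes the singly phosphorylated mutant on immunoblots. Requiring three blank mutant lanes could therefore make us discard a correct line.

Phosphate number will be assigned on Phos-tag gels against FLAG-tagged wild type. The S19A signal must migrate at the one-phosphate position, and the double mutant must lack phospho-specific signal. Each form will be reported as its total-MLC density divided by the sum of all three forms.

Neither parental lysates nor immunofluorescence will substitute for this check, since the antibody can appear strictly di-phospho-specific in both. Each mutant will be validated in each assay.

These expectations rest on porcine endothelial cells and need confirming in fibroblasts. We set no minimum S19A intensity, because our stimulus may drive T18 phosphorylation poorly.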